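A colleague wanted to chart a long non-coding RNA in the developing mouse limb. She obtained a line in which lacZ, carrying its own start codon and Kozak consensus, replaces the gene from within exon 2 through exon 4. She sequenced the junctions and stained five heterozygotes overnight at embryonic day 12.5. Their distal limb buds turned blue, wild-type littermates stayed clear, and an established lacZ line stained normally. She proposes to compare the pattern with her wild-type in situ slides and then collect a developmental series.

Her plan is sound, and she should go ahead.

The design that calls for extra suspicion is a replacement beginning in exon 1. Such an allele can keep the promoter and produce the knockout phenotype while failing to report. This is true of the near-complete Hotair replacement, whereas the Hotair allele beginning in exon 2 reports faithfully. Loss of regulatory or splicing elements in the first exon or intron may explain it, but that idea is untested and the direct evidence is confined to one locus.

Her replacement begins in exon 2, so both of those regions remain. She already has the preferred design for reporting, and the cassette has the signals it needs for translation. There is no reason to rebuild it.

The rest of the review is routine. Her junction sequences establish the breakpoints. If she cites a published image, she should confirm that it shows this allele, since one paper can describe several. Her pilot also meets the usual standard of about five heterozygotes near day 12.5, stained for up to 24 hours beside wild-type littermates and a proven lacZ line.

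Next she should make the planned comparison, using slides from the same stage. If the RNA occupies the blue territory, she can collect the series and read the staining as expression in the ordinary way. Her scoring sheet should include absence of specific staining. A stage with neither stain nor RNA simply indicates that the gene is not detectably expressed then, and she can move to other ages. Blank heterozygotes would implicate the allele only if the RNA were present and the positive control had worked.

Should she later want a definite null, the retained RNA might still function, so she would build a fuller deletion and compare the phenotypes. Her present question needs only the line she has.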